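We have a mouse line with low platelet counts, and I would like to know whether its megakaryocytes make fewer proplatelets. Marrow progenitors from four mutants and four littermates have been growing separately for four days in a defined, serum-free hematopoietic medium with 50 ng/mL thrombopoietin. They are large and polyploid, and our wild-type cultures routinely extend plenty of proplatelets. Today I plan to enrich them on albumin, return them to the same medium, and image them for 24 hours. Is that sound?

Proplatelet counts reflect two successive events. A megakaryocyte first becomes polyploid through repeated endomitosis, and then extends processes, almost always while in G1. When enriched mouse cells go back into serum, continued cycling can depress the count, and moving them immediately into serum-free medium can raise it, even without hirudin. Reports of that effect vary among labs, so check it with split cultures if you ever adopt a serum-based protocol.

Your growth medium contains no serum, so there is none to withdraw. Return the cells to it as you planned.

1. Keep each animal's culture separate, and process mutants alongside littermates so that handling times match.
2. Save a sample for CD41 staining and DNA content. This will help you distinguish poor maturation from a defect in extension.
3. Run the albumin gradients, wash gently, and resuspend the cells in your usual warm medium. Use the same thrombopoietin concentration throughout.
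4. Seed equal numbers of viable megakaryocytes into replicate wells, spreading both genotypes across the plate.
5. Photograph preselected fields every hour for 24 hours at 37 °C with 5% carbon dioxide.
6. With the genotypes concealed, divide the number of megakaryocytes bearing proplatelets by the total number of megakaryocytes and multiply by 100.
7. Compare survival and cell numbers at the beginning and end. If round cells disappear faster in one genotype, its percentage will be misleadingly high.
8. Stain for tubulin to confirm that the beaded processes you scored are proplatelets.
9. Average the wells for each mouse, and report the difference between genotypes with a confidence interval, treating the mouse as the replicate.

A lower percentage in mutants with similar ploidy and survival would support a defect in proplatelet formation under these conditions.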